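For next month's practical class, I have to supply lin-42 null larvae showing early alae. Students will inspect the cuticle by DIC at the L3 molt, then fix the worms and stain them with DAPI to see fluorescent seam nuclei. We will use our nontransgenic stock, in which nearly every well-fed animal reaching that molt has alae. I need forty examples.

The usual approach is to plan from the stock's known penetrance, which can fail when a multicopy reporter has been crossed in. Adding scm::gfp, for instance, leaves lin-42 nulls with hardly any early alae.

Our fluorescence, though, comes from a stain applied after scoring. These worms carry no array and are the very stock whose penetrance we know, so that figure holds. I will hatch about 250 eggs on uncrowded, seeded plates, allow for roughly three quarters arresting young, and expect alae on nearly all the rest.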